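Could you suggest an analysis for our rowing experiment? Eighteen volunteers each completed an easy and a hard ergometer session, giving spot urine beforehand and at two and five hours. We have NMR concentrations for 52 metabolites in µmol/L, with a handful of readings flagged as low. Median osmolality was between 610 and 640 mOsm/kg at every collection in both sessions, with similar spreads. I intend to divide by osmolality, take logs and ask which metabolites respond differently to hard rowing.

A urine concentration reflects both how much of a compound the kidneys release and how much water accompanies it. Osmolality measures total dissolved particles, so dividing by it adjusts for the water in each sample.

That adjustment causes trouble when dilution shifts with time or treatment. Any reading that fails to dilute, such as background signal, then gains a false fold change equal to baseline osmolality divided by later osmolality. In such experiments, you must first establish that each metabolite is measurable in the weakest urine and follows osmolality.

Your medians, however, stay between 610 and 640 throughout, with similar spreads. Even a perfectly flat signal would shift by only about 640/610, or 5%. There is no appreciable hydration difference to masquerade as a rowing effect, so go ahead as you intended.

1. Complete your routine review of peak fits and quality controls. Keep the few low measured values with their flags, and treat any true nondetects as censored, meaning known only to lie below the detection limit.

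2. Divide each concentration in µmol/L by that sample's osmolality in mOsm/kg. The result is approximately µmol/mOsm.

3. Take logarithms, so that differences describe fold changes.

4. For each metabolite, fit a mixed model with session intensity, time and their interaction, allowing for repeated samples within volunteers and visits. The interaction tests whether the change from baseline differs between easy and hard rowing.

5. Inspect the residuals and control the false discovery rate across the 52 metabolites.

6. Report fold changes with confidence intervals, along with the osmolality summary for each collection.

Describe the findings as changes relative to total urinary solutes, since spot samples do not tell you the amounts excreted.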